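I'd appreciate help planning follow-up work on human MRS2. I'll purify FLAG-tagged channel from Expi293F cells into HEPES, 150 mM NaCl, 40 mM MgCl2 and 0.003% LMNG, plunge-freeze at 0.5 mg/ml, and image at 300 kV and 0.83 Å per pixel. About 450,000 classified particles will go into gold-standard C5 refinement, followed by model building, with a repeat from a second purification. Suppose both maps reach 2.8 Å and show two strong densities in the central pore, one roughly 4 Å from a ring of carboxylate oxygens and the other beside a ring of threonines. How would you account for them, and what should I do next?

MRS2 conducts Mg²⁺, and at 40 mM even weak binding sites in its pore should be well occupied. The geometry also fits. Direct Mg–O coordination is about 2.1 Å, whereas an ion that keeps its first water shell sits roughly 4 Å from the oxygens that hydrogen-bond to those waters. The carboxylate site therefore looks like hydrated Mg²⁺, and a ring of threonine hydroxyls offers a plausible second polar site along the same path.

Both peaks lie on the five-fold axis, where symmetry averaging suppresses noise less effectively and can merge off-axis features into a central blob. That matters most for weak peaks seen in a single map. Yours would be strong, at 2.8 Å, and in the same chemically sensible positions in two independent preparations, which random noise would not reproduce. An ion sitting slightly off-center could be averaged onto the axis, but that would affect its exact coordinates while leaving the binding site intact. Symmetry is thus no good reason to discount these densities, although it does argue against modeling the water shell in detail.

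I would model both as Mg²⁺ in the conduction pathway, with the carboxylate-site ion hydrated. Describe them as assignments based on chemistry and buffer composition, since the map does not directly identify elements, and expect the carboxylate site to be the firmer of the two.

Next, test what the sites do. Change the acidic residue to alanine and to its amide counterpart, and change the threonine to alanine and valine. Confirm expression, mitochondrial targeting and pentamer assembly, then compare Mg²⁺ uptake with wild type in MRS2-knockout cells or reconstituted liposomes. A structure in Mg²⁺-free buffer with EDTA would complement this by showing whether the peaks weaken, but the mutant transport measurements should come first.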